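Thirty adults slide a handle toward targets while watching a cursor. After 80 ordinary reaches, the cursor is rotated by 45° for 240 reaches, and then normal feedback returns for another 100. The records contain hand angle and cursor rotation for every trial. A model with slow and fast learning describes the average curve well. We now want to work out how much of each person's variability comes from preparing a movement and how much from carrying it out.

First, let fast planning variance grow with the fast state: Cov(w) = Q = diag(s², s² + κ²x_f²). A constant Q would push early-learning scatter into execution variance and understate planning noise.

Hand angle sums the slow and fast states plus execution noise, so y = cᵀx + v, with c = [1, 1]ᵀ and Var(v) = σ². Given retention A, sensitivities b, required compensation u and an anticipated fraction q of v, learning follows:

```
x_next = Ax + b(u − y + qv) + w
       = Fx + bu + gv + w
F = A − bcᵀ;  g = (q−1)b;  0 ≤ q ≤ 1
```

Conditioning the state's mean m and covariance P on y gives:

```
S = cᵀPc + σ²;  K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

Maximize each person's likelihood under y ~ N(cᵀm, S), substituting m_f² + P_ff for x_f².

Because w persists through F, it raises lag-one autocovariance. Because g is negative, v lowers it. Therefore subtract the noise-free trajectory, compute residual autocovariance in 21-trial windows, and average across people. Compare its time course with simulations from this model and from κ = 0 models with constant or error-dependent execution noise. Evidence for the scaling is limited, and this comparison tests it more clearly than AIC.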